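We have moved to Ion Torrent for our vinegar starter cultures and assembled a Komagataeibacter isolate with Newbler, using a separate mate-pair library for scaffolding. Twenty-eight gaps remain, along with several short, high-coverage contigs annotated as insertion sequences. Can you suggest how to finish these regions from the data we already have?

A contig assembled from several repeat copies can end in DNA that borders only one of them, whichever instrument produced the reads. True overlaps at the other copies therefore stop before its tip, and end-to-end matching rejects them. Search each gap's flanks against your contigs with BLASTN, accepting properly oriented local matches above about 95% identity that lead into the gap. Remove the repeat's mismatching tip, preserve the unique flank, and merge with the overlap counted once. Inspect your actual overlap lengths, and verify each join with mate pairs.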